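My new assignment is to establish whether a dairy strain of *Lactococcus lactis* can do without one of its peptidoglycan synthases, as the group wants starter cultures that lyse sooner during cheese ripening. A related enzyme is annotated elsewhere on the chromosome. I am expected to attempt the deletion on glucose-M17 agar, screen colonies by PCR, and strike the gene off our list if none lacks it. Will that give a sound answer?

A confirmed deletion would answer the question, but an empty screen wouldn't. I keep thinking of *murG* in walled *Kitasatospora viridifaciens*. Selecting on ordinary agar produces no deletions, whereas high-sucrose L-phase medium (LPMA) produces mutants that afterwards grow and sporulate normally on the ordinary plates. A second enzyme, MglA, covers for the loss. My own hunch is that the high osmolarity turns its gene on.

*Lactococcus* is a very different organism, and LPMA could do nothing for it. Still, I have a wall gene with a plausible understudy, and extra plates cost less than discarding a useful target.

After checking that the parent grows on LPMA, I'll spread half of one knockout transformation on glucose-M17 and half on full LPMA with horse serum. A known dispensable gene gets the same treatment. For each medium, I'll record PCR-confirmed deletions over colonies screened. LPMA candidates stay there until sensitive PCR shows the intact gene is gone, then move to M17 for growth and lysis comparisons with the parent.

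The gene stays on our list while I run both arms.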